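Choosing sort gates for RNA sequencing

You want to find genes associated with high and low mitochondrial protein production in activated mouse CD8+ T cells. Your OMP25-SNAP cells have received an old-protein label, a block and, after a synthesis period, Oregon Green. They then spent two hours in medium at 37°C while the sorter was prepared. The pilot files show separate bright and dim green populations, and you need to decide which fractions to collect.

Sequencing those populations as high and low producers could give you genes associated with turnover, wrongly attributed to synthesis. Nearly all of these cells label at first. Over two warm hours, mitophagy creates a dim group, drawn mainly from cells with little old label. Even a standard half-hour rest can introduce bias, and the pilot files cannot recover the starting values.

Set the gates on a fresh preparation.

1. Have the sorter ready and chilled. After the block and synthesis period, stain with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, alongside tag-negative and freshly blocked controls.

2. Wash promptly two or three times in cold buffer, centrifuging for five minutes at 4°C.

3. Put the cells on ice and record them immediately. This change matters most. If tagged cells are not clearly above both controls, add washes or lower the dye. Should warming prove unavoidable, use the shortest rest that clears background and verify that subsets retain label similarly.

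4. Sort the upper and lower ends of this initial distribution within one division. There may be just one peak. Cold holding is a sensible but untested safeguard, so reread the input when sorting ends to check for drift.

5. Directly after labeling, also place spare aliquots at 37°C with 20 nM bafilomycin A or vehicle. Record them at 30, 60 and 120 minutes. Include two hours with 1 µM CCCP as a positive control for loss.

6. For each division and old-label subset, calculate S(t) by subtracting the time-matched tag-negative median from the sample median. Retention equals S(t)/S(0). A late dim population that bafilomycin reduces reflects clearance, whether by acid quenching or destruction.

Use the immediate fractions for the production question, noting that they still reflect some earlier turnover. To look for clearance genes as well, deliberately rest another sample for at least two hours and sort it separately.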